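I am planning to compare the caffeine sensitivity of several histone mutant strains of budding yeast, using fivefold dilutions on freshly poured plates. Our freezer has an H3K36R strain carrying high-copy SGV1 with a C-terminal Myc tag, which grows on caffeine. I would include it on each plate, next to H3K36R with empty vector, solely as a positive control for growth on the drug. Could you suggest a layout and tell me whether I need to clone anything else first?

You need no further cloning. Tagged Sgv1 does cause trouble when someone uses it to argue that extra wild-type protein suppresses H3K36R. A Myc or vector-derived tail lets this kinase rescue on caffeine where the normal gene fails, so a dosage claim calls for the full-length, untagged gene. Your plasmid, however, is there only to provide a strain that grows on the drug plates. It does that job whether or not wild-type Sgv1 would rescue.

Use medium that maintains the plasmid, and give the test strains empty vector so that they all grow under the same selection. Adjust the cultures to equal density, make your fivefold series, and spot them onto caffeine plates and matching drug-free plates. Put both H3K36R controls on every plate, along with a strain carrying wild-type histones as the reference for sensitivity.

Score plates on which the positive control grows and the H3K36R empty-vector strain is inhibited. Label the control as SGV1-Myc in your records, and go ahead with the comparison as planned.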